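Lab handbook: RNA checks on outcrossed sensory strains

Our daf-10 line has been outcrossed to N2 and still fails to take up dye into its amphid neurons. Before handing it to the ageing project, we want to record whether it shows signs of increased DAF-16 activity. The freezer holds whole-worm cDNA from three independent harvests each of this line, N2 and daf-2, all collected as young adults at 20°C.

1. Amplify dod-24, dod-17, C32H11.4, ZK6.11, T19D12.4 and T24B8.5. This choice matters most, because daf-10 mainly lowers DAF-16-repressed genes.
2. Include sodh-1, which may rise, along with sod-3 and mtl-1. The last two verify the daf-2 control, but can stay flat in daf-10 even though its longevity needs DAF-16.
3. Normalize to several reference genes and average −ΔΔCt within each direction, since pooling the classes blurs the signal.
4. Repeat with daf-16; daf-10 against the daf-16 null, and daf-10; daf-12 against the daf-12 null, on identical lawns. DAF-12 and bacteria also influence these markers, and these controls let us keep them. Credit DAF-16 only when its removal reduces the change, with a significant two-way ANOVA interaction on ΔCt.
5. Profile genome-wide if nothing moves, because the markers come mostly from one allele and age.
6. Measure the double mutants' lifespans, because expression cannot establish function.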